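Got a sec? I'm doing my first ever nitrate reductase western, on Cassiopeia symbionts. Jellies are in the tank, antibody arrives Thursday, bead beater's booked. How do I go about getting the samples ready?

Induce the enzyme first, since well-fed symbionts can give blank lanes even while using nitrate. It builds up when starved cells meet nitrate again. Stop feeding, ideally for two weeks, hold the jellies in nitrogen-depleted seawater for 24 hours, then add 50 µM nitrate in the light. Harvest at 0, 3 and 6 hours, as the band can be weak and brief. These are coral conditions, so treat this run as a pilot. For a positive control, line up purified plant nitrate reductase your antibody recognises.

Work cold and fast, because the enzyme is easily proteolysed. Clip two or three oral arms per jelly, homogenise in cold filtered seawater and strain through 40 to 70 µm mesh. Spin at 1,000 g for 5 minutes at 4 °C, then wash the brown pellet about three times, until you see little host debris under the microscope. Aim for roughly ten million cells per sample, and save some of the first supernatant as a host control. Snap-frozen pellets will keep at −80 °C until your booking.

Resuspend each in 300 µL of cold 50 mM Tris pH 7.5, 150 mM NaCl, 1 mM EDTA and protease inhibitors that include leupeptin. Add about 200 µL of 0.5 mm glass beads and beat for five 30-second bursts, with a minute on ice between them. These cells are tough, so check a drop and continue until most are broken. Add SDS to 1% afterwards to avoid foam, then clear at 16,000 g for 5 minutes.

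Set some aside for a BCA assay and heat the rest in reducing Laemmli buffer at 70 °C for 10 minutes. Load 20 to 30 µg on an 8% gel, wet transfer and look for a band around 110 kDa. Use a total protein stain for loading, since actin and tubulin antibodies can also detect host protein.

Try a spare pellet on a Coomassie gel before Thursday if you can. If the extract is dilute or smeary, precipitate with 10% TCA in acetone, wash with cold acetone and redissolve in a little SDS buffer.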